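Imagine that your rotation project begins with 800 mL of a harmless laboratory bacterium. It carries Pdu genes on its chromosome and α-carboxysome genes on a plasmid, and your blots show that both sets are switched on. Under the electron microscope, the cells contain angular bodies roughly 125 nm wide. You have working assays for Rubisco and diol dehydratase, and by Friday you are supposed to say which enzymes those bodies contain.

You might expect one purification to collect everything of that size. But the carboxysome method can give you Rubisco with no detectable dehydratase, and the Pdu method can give you the opposite. We don't know why, so don't blend them. Pour your culture into two bottles before you lyse anything.

Bottle one is for carboxysomes. Wash the cells in TEMB, which is 10 mM Tris-HCl at pH 8.0, 1 mM EDTA, 10 mM MgCl₂ and 20 mM NaHCO₃. Resuspend in TEMB plus 10% CelLytic B and protease inhibitors. Sonicate twelve times, 30 seconds on and 30 off. Remove debris at 12,000 × g for ten minutes, then collect particles at 47,000 × g, starting with half an hour. Take them up in TEMB and spin through 10–50% sucrose at 105,000 × g for 30 minutes. Your immunoblot should locate them around 40%.

Bottle two is for Pdu. Wash twice with 50 mM Tris-HCl at pH 8.0, 500 mM KCl, 12.5 mM MgCl₂ and 1.5% 1,2-propanediol. Combine two parts of that buffer with three of B-PER II. Your 400 mL of culture needs 25 mL, containing 25 mg lysozyme, 2 mg DNase I, 5 mM mercaptoethanol and protease inhibitors. Shake gently at room temperature for 50 minutes. Remove debris as before, then pellet at 20,000 × g for 20 minutes. Rinse with the buffer-detergent mix and resuspend in 0.2 mL of 50 mM Tris-HCl at pH 8.0, 50 mM KCl, 5 mM MgCl₂ and 1% propanediol. Finish with three one-minute clearing spins at 12,000 × g.

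Now, crucially, run both assays on both tubes. Check the particles by electron microscopy and blot for both shell families, expecting mixed shells around largely separate cargoes. If an enzyme is absent, search your lysate and discards. Image the cargoes in two colours in whole cells, because you could have lost particles containing both. And since our knowledge comes from one host, purify single-operon strains both ways to check yours.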